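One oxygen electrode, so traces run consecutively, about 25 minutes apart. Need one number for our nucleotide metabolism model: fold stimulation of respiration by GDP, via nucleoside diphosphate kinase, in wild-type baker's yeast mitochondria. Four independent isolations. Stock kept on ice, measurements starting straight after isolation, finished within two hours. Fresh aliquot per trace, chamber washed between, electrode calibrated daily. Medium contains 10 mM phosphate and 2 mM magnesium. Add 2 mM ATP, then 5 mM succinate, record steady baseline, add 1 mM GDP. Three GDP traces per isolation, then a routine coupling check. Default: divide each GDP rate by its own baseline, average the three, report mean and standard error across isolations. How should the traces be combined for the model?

The electrode registers oxygen consumption, so it sees the kinase only through the ADP made from ATP and GDP. Each ratio therefore depends on how fast the kinase supplies ADP, how well the mitochondria respond, and how leaky they were at baseline.

ATP can open the yeast unspecific channel and inflate that baseline, but your 10 mM phosphate should hold it shut. Contaminating ADP in the GDP could mimic the kinase, but even 1% would supply only 10 µM, giving a brief burst rather than a sustained rate. Washing and fresh aliquots deal with carryover, and the electrode's gain cancels in each ratio.

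Averaging also assumes that the three traces sample the same material. Each aliquot is fresh to the chamber, but it comes from a stock that has spent roughly 0, 25 or 50 minutes on ice. Two hours is ordinarily acceptable for respiration and coupling. Your response, however, also needs a small pool of soluble kinase to remain active and in place in the intermembrane space. If it inactivates, or escapes and is diluted in the chamber, the GDP rate could fall while the succinate baseline stays put. Dividing by that baseline would correct nothing.

Would the final coupling check catch this? A routine check with ADP or uncoupler bypasses the kinase, so it could look excellent even if the GDP response had vanished. Agreement between isolations would not reveal it either, because all four follow the same schedule. For illustration, ratios of 2.0, 1.5 and 1.1 each day would average about 1.5 with a tiny standard error, losing nearly half of the stimulation above baseline. I don't know that your preparations decline, but nothing described excludes it, and your traces can show it at no extra cost.

Divide each GDP rate by its own baseline, then plot the ratios against time since isolation, joining the points from each preparation, before any pooling. Unless those lines are flat to within the precision your model needs, leave the later traces out. Your default should be the first trace from each isolation, reported as the mean and standard error of those four ratios and labelled as stimulation in freshly isolated mitochondria.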